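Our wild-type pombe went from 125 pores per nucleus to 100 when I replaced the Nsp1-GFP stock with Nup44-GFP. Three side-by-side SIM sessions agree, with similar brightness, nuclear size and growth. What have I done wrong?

Probably nothing. Different tagged nucleoporins can give SIM counts that differ by this much, and both 100 and 125 are plausible for wild-type pombe. Three matching sessions with similar brightness, nuclear size and growth point to a consistent difference between the markers or stocks.

SIM merges pores closer than roughly 120 nm, so you are counting resolvable spots and undercounting pores in both strains. A small tag effect on pore spacing or number could shift the total without affecting growth, as could strain background. Your data don't say which count is nearer the truth.

For the next experiment, I would do the following:

1. Use one marker throughout each comparison. Nup44-GFP is fine, but return to Nsp1-GFP if you need continuity with older data.
2. Image a wild type with the same tag and background in every session, and express results relative to it.
3. Keep detection settings fixed, since tuning them to reach 125 risks counting noise.
4. Compare cells of similar length, because pore number rises through the cell cycle.

If the origin of the gap matters, cross the stocks and count a few segregants carrying each tag alone to see whether it follows the marker. Otherwise, carry on with 100 as your baseline and keep Nsp1-GFP for confirming key results.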